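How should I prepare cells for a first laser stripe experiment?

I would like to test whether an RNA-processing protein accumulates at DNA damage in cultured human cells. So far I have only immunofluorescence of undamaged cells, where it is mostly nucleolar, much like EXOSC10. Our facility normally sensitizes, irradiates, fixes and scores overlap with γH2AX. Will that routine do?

That routine can miss recruitment, because bright nucleoli swamp the picture and probably leave little protein available. Try emptying them first by treating with actinomycin D at 40 nM for the hour before lasering. The concentration must stay selective for RNA polymerase I, as polymerase II inhibition weakens EXOSC10 recruitment.

The benefit is known qualitatively for EXOSC10 in HeLa, so pilot your protein. Verify that it shifts into the nucleoplasm, compare stripes with and without treatment, and check whether the drug alone induces γH2AX. Omit the pretreatment when measuring repair itself.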